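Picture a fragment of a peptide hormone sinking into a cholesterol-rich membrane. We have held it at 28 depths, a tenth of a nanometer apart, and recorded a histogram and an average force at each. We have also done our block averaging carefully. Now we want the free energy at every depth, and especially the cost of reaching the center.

Sampling error is only part of the gap between these data and a smooth model, because the model is imperfect too. Give a Gaussian process only your block variances, and its learned length scale may collapse as it chases the remainder, ruining the curve. Instead, write C = K + blockdiag(σf²I, σd²I), where K is the kernel covariance. All histogram free energies share σf, and all forces share σd. Infer both alongside the kernel's amplitude and length scale, letting them exceed your block errors. Evidence is still slim, so check well-sampled depths against weighted histogram analysis.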